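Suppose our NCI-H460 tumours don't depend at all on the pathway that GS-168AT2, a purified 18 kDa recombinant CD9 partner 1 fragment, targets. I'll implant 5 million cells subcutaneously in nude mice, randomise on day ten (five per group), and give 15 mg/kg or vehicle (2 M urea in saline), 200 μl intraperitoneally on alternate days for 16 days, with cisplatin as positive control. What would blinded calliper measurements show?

The fragment and vehicle groups should show essentially the same growth curves, while cisplatin at an effective dose should slow growth. H460 grows quickly, so I'd expect both of the first two groups to enlarge several-fold, with some tumours possibly reaching your size limit before dosing ends.

If neither the tumour cells nor their supporting vessels need that pathway, the fragment has no on-target way to hold them back. Could repeated injections of a recombinant protein do it anyway? For a 20 g mouse, you're giving about 0.3 mg per dose, roughly eight times. That is an ordinary amount for a protein treatment, and control immunoglobulins at similar doses generally leave xenografts growing normally. An 18 kDa protein should also clear fairly quickly through the kidneys, and nude mice will mount little T-cell-dependent response against it.

The most plausible impurity is endotoxin, if it was made in bacteria, because these mice still have macrophages and NK cells. Assuming a purified preparation carries roughly 0.1 to 1 EU per microgram, each injection would deliver about 3 to 30 ng. Antitumour effects generally take microgram doses, and repeated exposure induces tolerance. You would need a heavily contaminated batch to restrain an established H460 tumour, and nothing here suggests one.

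The urea comes to about 24 mg per injection, and the hypertonic solution may irritate the peritoneum. Both groups receive it on the same schedule, though, so it won't separate their curves.

With five mice per group, the final means could easily differ by roughly 20 to 30% in either direction through chance alone. I'd expect overlapping individual volumes, a treated-to-control ratio scattered around one, and no significant effect of the fragment, with the cisplatin arm showing that the experiment can detect substantial inhibition.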